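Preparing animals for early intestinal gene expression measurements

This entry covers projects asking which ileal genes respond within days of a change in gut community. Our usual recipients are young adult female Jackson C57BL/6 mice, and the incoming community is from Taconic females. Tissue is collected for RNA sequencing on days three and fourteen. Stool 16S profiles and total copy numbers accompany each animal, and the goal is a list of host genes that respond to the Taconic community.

1. Bank stool from both untreated colonies and define markers. Add each variant's log2 donor-to-recipient abundance fold change to its log2 prevalence ratio. Accept donor markers above 4 and native markers below −4, at adjusted differential-abundance P below 0.05. Variants common to both colonies cannot reveal a transfer.

2. Pilot every donor-to-recipient direction for four weeks. Antibiotics do not guarantee acceptance, and gavage may succeed one way while failing in reverse. Co-housing is not an established remedy, and its timings come from one colony pairing in one facility.

3. Include antibiotics-only animals and concurrent untreated animals from both sources. These help separate drug effects from community effects.

4. Deplete recipients for seven days with water containing ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L). Follow with one day of plain water to reduce drug carryover.

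5. Co-house each recipient continuously with one untreated, age-matched female donor, using a fresh cage and autoclaved bedding, food and water. This choice matters most. Pairing gives donor-like stool in about a day, against about a week for faecal or caecal gavage. Day-three RNA from gavaged mice would reflect a transitional community, often rich in Enterobacteriaceae and Bacteroidaceae.

6. Retain donors until tissue collection and match housing across groups. Persistence after less than two weeks together is unknown, and companions share any dietary treatment.

7. Sample stool on days one and three, then weekly, because early resemblance may not last.

8. Verify composition before interpreting expression. Look for near-donor numbers of donor markers and few native markers, and compare unweighted UniFrac distances to both untreated colonies. Do not accept a nonsignificant test as equivalence. Never pass animals on total copies, which normalise within days through regrowth alone.

9. If compatible live donors are unavailable, gavage on two successive days and postpone collection for at least a week, then verify. The community needs that time to assemble.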